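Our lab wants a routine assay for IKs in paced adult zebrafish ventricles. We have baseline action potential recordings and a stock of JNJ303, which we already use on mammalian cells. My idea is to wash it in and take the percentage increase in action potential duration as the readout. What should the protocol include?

Duration alone would mislead you. JNJ303's IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM, so the prolongation it causes at 10 µM probably comes from another target. Use chromanol 293B, which does block the fish channel, and build in two requirements.

First, the drug must lengthen late repolarization, the time between 25% and 80% recovery (APD80 − APD25), beyond drift in time-matched controls. Second, its effect must increase once IKr is blocked. Test this by adding it on top of 10 µM E4031 after 30 minutes, once durations are steady. JNJ303 detectably meets neither requirement.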